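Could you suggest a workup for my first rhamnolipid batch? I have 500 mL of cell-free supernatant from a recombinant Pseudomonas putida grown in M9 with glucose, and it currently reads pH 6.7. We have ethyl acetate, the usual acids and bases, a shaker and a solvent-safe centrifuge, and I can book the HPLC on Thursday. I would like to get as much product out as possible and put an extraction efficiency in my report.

Most people would add plenty of acid, extract, and confirm that the water is empty. That check can suggest near-perfect efficiency while half the product is missing, apparently caught in a protein-rich layer between the phases. This interphase grows with either too much or too little acid, so pH is your main control.

Save a starting sample, then titrate to pH 3.0 with HCl, reversing any overshoot with NaOH. Add one volume of ethyl acetate per five of supernatant and shake for 30 minutes at room temperature and about 250 rpm. Centrifuge, note both phase volumes, and collect the clear top layer. Hold on to anything at the boundary.

On Thursday, run the starting sample and both phases, and convert concentrations to masses using the measured volumes. Report organic mass divided by starting mass as your efficiency. Whatever neither liquid contains is probably in the interphase.

The best pH is not firmly established, so before committing the batch, try small triplicates at pH 2, 3, 4 and 5. Use whichever recovers most with the cleanest boundary.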